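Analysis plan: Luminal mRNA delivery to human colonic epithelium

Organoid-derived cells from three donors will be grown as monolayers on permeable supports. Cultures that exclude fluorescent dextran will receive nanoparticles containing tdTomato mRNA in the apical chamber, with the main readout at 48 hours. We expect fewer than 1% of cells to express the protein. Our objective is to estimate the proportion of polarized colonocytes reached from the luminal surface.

Rationale. A tight monolayer can carry unpolarized cells that meet the dose first. At low delivery rates, they could dominate flow counts, projections or counts of the top layer. Evidence for this is qualitative and comes from a viral system in which extrusion was untested, so we will assess it in our own cultures.

Imaging. We will fix cultures on their membranes, label nuclei, ZO-1 and E-cadherin, and mount with spacers. Confocal stacks at predetermined positions will run from the membrane past the highest cell, in steps no larger than 1 µm.

Classification. An analyst will map the monolayer with tdTomato hidden, judging height locally to allow for ripples. Every positive will then be examined in XZ and YZ. It will be integrated if its nucleus lies among its neighbors' and it shares their junctional belt, or overlying if it lies above that belt with monolayer cells beneath. Ambiguous cells and those at edges or gaps will be recorded separately.

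Endpoint. For each donor, we will calculate 100 × integrated positives / all integrated cells. Alongside it we will give overlying counts, the all-cell percentage and a recalculation including ambiguous cells.

Sample size. We will seek about 100 integrated positives per donor, for roughly ±20% relative counting precision. If none appear among N integrated cells, we will state an approximate 95% upper limit of 300/N percent.

Controls. Unpolarized cultures dosed in parallel will confirm reagent activity and indicate their susceptibility. Because epithelia can expel cells after entry, we will also compare overlying cell numbers on dosed and undosed supports, image at 8 and 24 hours, and inspect apical washes for shed positives.

Interpretation. Positives appearing first within the sheet and later above it will suggest extrusion, meaning that our endpoint underestimates entry. We would then test whether JTE-013 retains them. Flow cytometry will replace imaging only if overlying cells prove to contribute little.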